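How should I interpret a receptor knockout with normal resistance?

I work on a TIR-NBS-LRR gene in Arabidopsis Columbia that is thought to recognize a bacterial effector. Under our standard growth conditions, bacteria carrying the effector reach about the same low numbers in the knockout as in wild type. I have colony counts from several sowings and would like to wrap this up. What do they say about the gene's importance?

A knockout's bacterial count reflects whatever defenses remain, and those can fail at a lower temperature than the receptor you removed. Your gene could therefore matter greatly in a slightly warmer room. Col-0 without RPS4, for instance, can resist avrRps4 bacteria normally at 22°C, partly thanks to the Columbia-specific SNC1, yet lose that resistance entirely at 24°C. RPS4 is thus best measured near 24°C.

Before settling on redundancy, grow and challenge your lines at both temperatures, measured at the leaves, under identical light and humidity. Include empty-vector bacteria throughout. Take each line's protection as its mean log10 count with empty vector less its mean log10 count with effector, then subtract the knockout's protection from the wild type's.

A repeatable gap is your gene's nonredundant contribution at that temperature. If both stay protected, edge upward. If wild type loses protection, back off and check the assay.

Evidence across labs is mixed even for RPS4, and some backups survive warming, so let your own pilot decide. State temperature and accession with the conclusion.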